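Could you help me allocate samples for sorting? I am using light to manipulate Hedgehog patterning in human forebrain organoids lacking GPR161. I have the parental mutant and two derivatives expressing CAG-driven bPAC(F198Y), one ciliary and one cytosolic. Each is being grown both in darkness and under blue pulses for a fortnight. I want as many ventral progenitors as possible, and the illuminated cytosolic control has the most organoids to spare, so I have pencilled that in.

Your cytosolic control combines a strong promoter with a fortnight of light, which makes it an active dorsalising treatment. Although brief or weak stimulation may be compartment-specific, prolonged cAMP elevation can suppress this mutant's ventralisation whether it comes from ciliary bPAC, cytosolic bPAC or forskolin. Sort the parental mutant instead, lit or dark. Dark bPAC cultures are your second choice, and both illuminated bPAC groups come last. Evidence on the size of the loss is limited, so stain siblings for NKX2.1 and NKX2.2 before you commit the samples.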